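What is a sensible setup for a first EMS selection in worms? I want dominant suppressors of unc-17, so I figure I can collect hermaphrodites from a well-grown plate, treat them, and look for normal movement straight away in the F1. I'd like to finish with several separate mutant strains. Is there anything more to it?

Synchronize the worms and mutagenize them at L1, L2 or L3. Nearly every candidate you get that way will hand the suppression down. A well-grown plate contains plenty of adults, and their offspring are the first you would see. Those can move beautifully, but when the parent was treated as a young adult, most of the fertile ones produce no suppressed progeny. The likely explanation is that the mutation becomes fixed in only part of the embryo and misses the germline.

Getting larvae is easy. Bleach that plate, leave the eggs to hatch in M9 overnight, and feed the L1s until they are the age you want. The dose is 0.05 M EMS for 4 hours. Afterward, split the washed animals across lots of plates, and regard hits from one plate as a single isolate, because they are often siblings.

Finally, let each F1 hit reproduce alone. If roughly three-quarters or all of its F2 move well, you have a strain to keep. If none do, toss the plate.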